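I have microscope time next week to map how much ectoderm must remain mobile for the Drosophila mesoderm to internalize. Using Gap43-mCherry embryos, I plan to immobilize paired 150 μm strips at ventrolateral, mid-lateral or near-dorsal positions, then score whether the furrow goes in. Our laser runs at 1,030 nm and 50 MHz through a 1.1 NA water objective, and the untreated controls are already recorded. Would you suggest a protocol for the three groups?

Focus every exposure at the interface of the epithelium and vitelline membrane, in all three groups. This makes the strips hold for the whole invagination. If you simply aim into the labelled cells, an offset of 2–5 μm below the surface yields strips that resist and then pull loose. A position could then appear permissive merely because its attachment failed.

Fill the back aperture and start near 200 mW, measured there, with 40 ms shots. Take about 12–20 seconds per anterior–posterior strip, tracking the curved interface with the focus. Find it afresh on the opposite side.

Replace endpoint scoring with complete movies and a kymograph through each strip. A stationary start is uninformative, since lateral cells initially sit still in controls too. Score an outcome as constrained only if neither strip resumes moving ventrally.

Secure ventrolateral and mid-lateral pairs should block internalization despite apical constriction. Pairs within roughly 45° of the dorsal midline generally allow it.

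This depth advice is unquantified practical knowledge, and tearing remains possible. Verify each embryo, and adjust focus before power if strips release.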